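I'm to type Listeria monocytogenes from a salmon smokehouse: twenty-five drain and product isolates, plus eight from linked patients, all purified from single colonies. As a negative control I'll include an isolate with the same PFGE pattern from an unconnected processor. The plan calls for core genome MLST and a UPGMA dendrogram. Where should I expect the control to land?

Mixed cultures would be the obvious fear, but colony purification should take care of those. I'm less easy about having an outsider that may be nearly as similar to the group as its members are to one another. In such a set, the few variants that mark common descent can be outnumbered by those that individuals have picked up alone.

UPGMA assumes that everything changes at one rate. If a drain isolate has drifted unusually far, my control could join the cluster before it does, and could be within seven alleles too. So it may well land inside, and I would wrongly suspect a second processor. There's too little evidence to put odds on that.

I'll read membership from ancestry, then, however small the distances. I'll add an outgroup of the same sequence type but another pattern, and root a neighbor-joining tree on it, since that method permits unequal rates. I'll use summary calls, which merge assembly-based and assembly-free results, because assembly-free core calls alone can mislead even this tree. The control should then sit outside the smokehouse clade. Either way, I'll confirm with whole-genome MLST and list any variants separating it from every member.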